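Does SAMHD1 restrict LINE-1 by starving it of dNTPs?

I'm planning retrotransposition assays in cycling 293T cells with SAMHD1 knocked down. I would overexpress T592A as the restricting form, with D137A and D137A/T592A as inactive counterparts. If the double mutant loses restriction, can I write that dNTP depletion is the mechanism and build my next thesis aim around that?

No. Adding D137A to T592A does abolish restriction, but you cannot assume that it also restores the pools. Despite the defects reported for the purified protein, D137A overexpressed in cells like yours gives dNTP levels intermediate between vector and wild type. Not every lab finds this, so test it yourself, and make the catalytic mutant D207N your hydrolase null.

Run three independent transfections of vector, wild type, D137A and D207N, with your T592 constructs alongside. Assay dATP after 48 hours and blot those samples for SAMHD1. A valid run needs depletion by wild type and vector-like levels with D207N. Count D137A as depleting if dATP drops, and as nondepleting only if it matches vector while expressed about as well as wild type. The double mutant needs its own measurement.

Score retrotransposition separately. Wild type, T592A and T592D deplete about equally, yet only T592A strongly restricts LINE-1, so pool size alone does not explain restriction. Build D207N/T592A to test whether hydrolysis is required, and choose your next aim from that comparison.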